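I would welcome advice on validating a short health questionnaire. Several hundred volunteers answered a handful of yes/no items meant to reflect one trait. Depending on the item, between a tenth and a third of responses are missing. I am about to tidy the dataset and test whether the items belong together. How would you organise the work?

Keep the missing responses missing when you tidy. The obvious repair, choosing each volunteer's most probable answer to each skipped item, creates patterns more rigid than a Rasch model allows. Estimating the model again leaves that distortion in place. At your rates, a valid questionnaire could fail much or most of the time, however random the omissions.

Use marginal maximum likelihood on all available responses, and obtain scalability H pairwise. Fit testing will be much closer to its nominal error rate, though still somewhat quick to reject. Confirm fit in complete cases, remembering that their estimates are biased if skipping depends on the trait.

Where filling is unavoidable, sample "yes" with probability 1/(1 + exp(item difficulty − trait level)) for volunteers who answered over half the items. Leave the other records unchanged, and quote the original difficulties.

Support for this advice comes from a narrow range of conditions, so rehearse before removing items. Generate data from your model, impose your missing rates both randomly and disproportionately at low trait levels, and compare rejection, H, reliability, latent variance and difficulty spread before and after deletion.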